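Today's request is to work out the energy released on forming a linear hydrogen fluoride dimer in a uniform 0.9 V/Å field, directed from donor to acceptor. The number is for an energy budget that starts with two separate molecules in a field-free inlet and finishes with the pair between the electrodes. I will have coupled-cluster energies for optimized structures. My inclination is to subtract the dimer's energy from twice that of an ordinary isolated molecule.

Does my reference need the field too? It would if I were reporting hydrogen-bond strength at 0.9 V/Å, because zero-field monomers would make their own stabilization look like extra binding. But this budget begins in the inlet, where there is no field. The stabilization on entering is part of the change I have been asked for, so my ordinary reference is correct.

I will calculate 2E_HF(0) − E_dimer(0.9 V/Å) at one level of theory and enter it as the total electronic energy released between inlet and bound pair.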